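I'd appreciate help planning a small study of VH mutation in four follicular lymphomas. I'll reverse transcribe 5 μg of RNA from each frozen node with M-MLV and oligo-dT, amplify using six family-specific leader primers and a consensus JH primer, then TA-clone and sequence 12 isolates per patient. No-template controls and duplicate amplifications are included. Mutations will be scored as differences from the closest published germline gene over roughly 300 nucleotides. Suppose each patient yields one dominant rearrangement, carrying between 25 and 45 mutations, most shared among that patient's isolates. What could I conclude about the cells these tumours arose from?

At roughly 8 to 15% divergence from germline, these genes point to B cells that have undergone somatic hypermutation. Inherited VH variants could inflate that count, and would also be shared among isolates. However, alleles usually differ by only a few nucleotides, and you are comparing against the closest known sequence, so they cannot plausibly explain 25 to 45 changes in all four patients.

The reading therefore holds. Each tumour is a clonal expansion of a germinal-centre-experienced B cell, with the shared mutations already present in the common ancestor of the sampled cells. Unshared changes clearly exceeding RT-PCR error would also indicate ongoing hypermutation, as expected of germinal centre cells.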